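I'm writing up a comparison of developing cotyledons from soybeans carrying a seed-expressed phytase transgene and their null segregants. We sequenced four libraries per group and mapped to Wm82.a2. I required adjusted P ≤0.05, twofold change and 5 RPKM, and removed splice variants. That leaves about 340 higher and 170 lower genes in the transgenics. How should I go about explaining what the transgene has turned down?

Count the ribosomal DNA models in each direction before explaining anything. Dozens carry normal Wm82.a2 gene names, and uneven residual rRNA may send them through every filter you used as one block, potentially a quarter to a third of your lower genes. Find them by matching transcripts to nuclear and organellar rRNAs at approximately 90% identity over 100 bases. Retain ribosomal protein genes. Renormalize and retest without the flagged models, and publish both sets of totals. Evidence for the size and cause is limited, so check whether your transgenic libraries actually contain proportionally less rRNA.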